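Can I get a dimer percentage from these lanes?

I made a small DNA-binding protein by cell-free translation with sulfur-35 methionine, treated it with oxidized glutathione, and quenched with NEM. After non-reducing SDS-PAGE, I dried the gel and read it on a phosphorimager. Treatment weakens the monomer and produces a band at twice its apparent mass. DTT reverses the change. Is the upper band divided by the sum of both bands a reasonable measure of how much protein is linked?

A hasty answer would reject your ratio on the grounds that oxidized monomer can go undetected, and would cost you an unnecessary experiment. That problem belongs to antibody detection. On a Western, a reversible modification can conceal an epitope, so a band fades even though the protein has stayed put. One then has to separate the sample, reduce it in the gel, and run a second dimension to find the proportions.

You are counting radioactive decay. A labeled chain gives the same signal whatever has happened to its cysteines, so your calculation is appropriate.

Take an exposure with no saturated pixels, box both bands, and subtract nearby background. Report 100 × upper/(upper + monomer), with the untreated sample analyzed alongside it. This is the percentage of labeled chains in the linked species. Halve the upper signal only if you want relative numbers of homodimer molecules.

As with any gel, look for label stuck in the well, and repeat with independent reactions. Reversal by DTT supports a disulfide, although size alone does not exclude a similarly sized partner from the translation mix.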